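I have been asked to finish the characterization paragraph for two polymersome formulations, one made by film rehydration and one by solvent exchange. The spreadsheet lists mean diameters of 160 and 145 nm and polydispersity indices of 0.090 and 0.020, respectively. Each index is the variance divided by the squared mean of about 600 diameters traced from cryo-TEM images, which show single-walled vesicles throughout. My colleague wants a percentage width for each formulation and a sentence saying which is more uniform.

The natural move is to take square roots and favor the smaller number. Is there any reason not to?

There would be if these indices came from dynamic light scattering. That index is inferred from slight curvature in an intensity-weighted decay, so aggregates distort it and small particles hide in it. Its square root is an unreliable width, and similar batches can come out in the wrong order.

These indices, however, were calculated from individually traced diameters. Variance over squared mean is exactly the square of the relative standard deviation. Several hundred vesicles per formulation is ample for a gap this large, vitrification avoids drying distortion, and the images have already shown the morphology. I can simply do the arithmetic.

For film rehydration, √0.090 = 0.30, giving a standard deviation of 48 nm. For solvent exchange, √0.020 ≈ 0.14, giving about 21 nm.

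I will write: "Solvent exchange gave more uniform vesicles than film rehydration, with relative standard deviations in diameter of 14% and 30%, respectively, by cryo-TEM."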